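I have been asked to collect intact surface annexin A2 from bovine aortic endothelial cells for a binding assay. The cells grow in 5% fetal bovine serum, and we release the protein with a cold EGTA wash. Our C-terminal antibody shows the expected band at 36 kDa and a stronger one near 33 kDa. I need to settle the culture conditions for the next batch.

My instinct is to block plasmin, but that would probably leave the lower band. Much of it may come from a chymotrypsin-like activity, probably in the serum. Plasmin makes a nearly identical fragment, so blocking either enzyme leaves the other cutting. I will strip off the old protein with EGTA, then culture with both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin before collecting. The evidence comes from one endothelial line, so I will include untreated and single-inhibitor wells, and look for almost nothing below 36 kDa with the pair.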